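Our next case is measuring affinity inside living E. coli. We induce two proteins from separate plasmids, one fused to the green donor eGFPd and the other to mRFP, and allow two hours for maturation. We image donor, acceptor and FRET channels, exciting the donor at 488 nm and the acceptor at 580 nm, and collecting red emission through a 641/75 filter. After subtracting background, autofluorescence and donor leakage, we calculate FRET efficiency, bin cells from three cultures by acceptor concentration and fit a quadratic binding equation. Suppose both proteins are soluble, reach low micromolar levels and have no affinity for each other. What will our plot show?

If I imagine this ending with a convincing Kd for two proteins that never bind, I need a source of red light that survives every subtraction. Untransformed cells account for autofluorescence, and donor-only cells account for leakage. Both controls would look fine, but neither contains mRFP, so neither reveals how much the 488 nm laser excites the acceptor directly. That light is real mRFP emission and passes straight through the 641/75 filter.

Is it large enough to matter? mRFP has an absorption shoulder near 500 nm, and at 488 nm I would estimate that it absorbs roughly 10 to 20% as strongly as eGFP. With similar amounts of each protein, direct excitation therefore resembles something like 10 to 20% transfer, which is comparable to real FRET between fusion proteins. It also grows with acceptor concentration, the very variable being plotted. If efficiency is calculated as red signal divided by red plus donor signal, the artefact even bends towards a plateau.

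I should also consider FRET between chance neighbours. At low micromolar concentrations, molecules are roughly 100 nm apart, against a Förster radius near 5 nm. That should contribute well under 1%, so I can dismiss it.

I therefore expect your plot to show apparent FRET efficiency rising with acceptor concentration, nearly linearly at first and possibly curving over, although the true efficiency is essentially zero. The quadratic equation may fit well and return a spurious Kd, plausibly in the micromolar range. To correct this, image mRFP-only cells at identical settings and measure the ratio of their red signal under 488 nm excitation to that under 580 nm excitation. Multiply each experimental cell's acceptor signal by this ratio and subtract the result from its FRET channel before calculating efficiency. A non-interacting pair should then give a flat line near zero.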